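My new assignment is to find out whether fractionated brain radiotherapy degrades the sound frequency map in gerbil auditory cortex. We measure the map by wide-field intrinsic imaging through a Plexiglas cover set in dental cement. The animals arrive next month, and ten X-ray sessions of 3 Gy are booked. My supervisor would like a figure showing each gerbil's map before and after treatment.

That figure could mislead us. X-rays can spoil the clarity of a cemented Plexiglas cover, blurring a healthy map, and sham covers would escape the damage. I will irradiate first and attach covers once the gerbils have recovered. In place of pretreatment maps, I will use a randomized, age-matched, unirradiated cohort, implanted and imaged on the same dates. The evidence is slim and comes from mice, but I would restore the original plan only after confirming that irradiated and sham covers stay equally clear on living gerbils throughout follow-up.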